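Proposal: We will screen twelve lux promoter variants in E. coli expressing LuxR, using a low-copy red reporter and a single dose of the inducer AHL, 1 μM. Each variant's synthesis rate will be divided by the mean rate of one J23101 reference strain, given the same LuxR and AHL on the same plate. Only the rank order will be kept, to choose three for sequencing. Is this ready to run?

Review: The standard is exposed to the treatment, and a standard that sinks under treatment lifts every score calculated from it. Cell-entry screens meet this when their control particle enters one cell line poorly, flattering all the other particles on that line. It may well happen here, since LuxR with AHL can partly repress J23101 at 1 μM. These ratios could overstate the true relative promoter units.

To change your decision, however, the error would have to differ between variants. All twelve rates are divided by the same positive number, so the strongest three stay the strongest three. Reporting promoter strengths would call for a reference without activated LuxR, but ordering them does not. Run the screen as written and sequence the top three.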